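A negative result is ambiguous whenever the signal depends on steps beyond the one under study. Take colonies growing on agar made with levan, a long chain of fructose units. Some cut the chain but produce haze instead of the expected clearing, which probably needs more thorough digestion. Scoring only clear zones labels them inactive, although chromatography of the agar reveals the fragments.

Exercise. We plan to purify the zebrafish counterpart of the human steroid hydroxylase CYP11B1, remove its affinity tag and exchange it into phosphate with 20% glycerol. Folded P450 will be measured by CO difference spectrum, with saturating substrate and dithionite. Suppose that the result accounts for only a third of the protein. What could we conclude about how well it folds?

Solution. Folding, like chain cutting, is the property under study. The CO signal, like clearing, needs something more, namely reduction of the heme. Folded but unreduced molecules would be scored as failures, and a usable construct might be abandoned. We could conclude only that at least a third is folded.

Human CYP11B1 reads low in this assay because dithionite reduces it incompletely, even with saturating substrate. For the fish enzyme this is a suspicion, which absolute spectra can settle: a peak persisting near 392 nm after dithionite and CO would reveal unreduced enzyme.

If it appears, try 5 mM Cymal-5 in place of substrate. This permits full conversion of the wild-type human enzyme, but must be verified here in the same way. Also measure a pure, unreduced aliquot, starting with 400 µM 11-deoxycorticosterone and confirming a complete high-spin shift. For a 1 cm path, A393 × dilution factor / 0.096 gives µM. Use this estimate if reduction stays incomplete, noting that it can include inactive heme.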